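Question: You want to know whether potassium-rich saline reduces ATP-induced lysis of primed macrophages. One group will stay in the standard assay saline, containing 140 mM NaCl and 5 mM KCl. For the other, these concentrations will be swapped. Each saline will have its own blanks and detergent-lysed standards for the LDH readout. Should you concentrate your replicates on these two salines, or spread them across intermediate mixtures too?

Model answer: Interference with the enzyme readout is the obvious concern, but separate standards account for it. A subtler issue is whether the comparator mimics the treatment and so masks it. An untargeted antibody-drug conjugate, for instance, can kill cultured cells well enough to obscure a targeted one's merit. In amoebic killing assays, an extra 50 mM NaCl protects so strongly that potassium selectivity is best judged from dose-response curves.

That problem requires something to have been done to the comparator. Here the sodium group receives no extra salt. It is the untouched condition, and its lysis is exactly what you hope to reduce.

Put the replicates into the two salines, repeat with independent cultures, and compare percentage lysis directly.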